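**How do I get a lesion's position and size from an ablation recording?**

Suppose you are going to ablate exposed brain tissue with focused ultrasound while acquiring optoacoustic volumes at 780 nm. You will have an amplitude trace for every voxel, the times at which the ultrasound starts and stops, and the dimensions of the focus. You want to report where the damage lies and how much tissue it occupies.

The recording covers the sonication itself, which lets you use the shape of each trace. At the focus, amplitude climbs and then declines before the ultrasound stops. Nearby tissue tends to level off and sometimes gains more, so a map of greatest increase can miss the core. This is known in ex vivo mouse brain, with very little support from living sheep.

Results vary between laboratories, so begin with a few test sites, one of them heated too mildly to be damaged. Compare core, neighbouring and unsonicated traces with histology. Unsonicated tissue should stay flat, and a decline during exposure should appear only at lesions.

For 20 s exposures, proceed as follows.

1. Acquire 10 s of baseline. Express each voxel as (S − S₀)/S₀, where S₀ is its baseline median.
2. Remove voxels that decline from the outset. Retain those that climb first.
3. Average within concentric ellipsoidal shells proportioned like the focus.
4. Fit each average with an exponential heating curve. Use only frames with the ultrasound on, since cooling lowers amplitude too.
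5. Flag poor fits, initially at R² < 0.95. Flat traces also fit badly, so require a rise above noise before the interruption.
6. If motion spoils the traces, you can try flagging 250 µm shells whose slope goes below −5% per second during exposure, though there is little evidence for this rule. Calibrate whichever threshold you use against histology.
7. Evaluate V = (4/3)πhr³ at the inner and outer lateral radii of the outermost flagged shell, with h equal to axial focal width divided by lateral width. Report that range.

Damage reaches shells that merely level off, so the last obvious decline is not the border. Even the fitted range is coarse and often one shell too small.

Adopt this analysis if declines and lesions coincide at your test sites. If either occurs without the other, measure lesions from sections.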